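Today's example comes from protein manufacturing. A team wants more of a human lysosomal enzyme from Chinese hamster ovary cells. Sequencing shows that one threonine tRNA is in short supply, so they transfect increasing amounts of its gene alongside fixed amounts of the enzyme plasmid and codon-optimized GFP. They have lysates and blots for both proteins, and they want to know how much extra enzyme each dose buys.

Your instinct will be to divide enzyme by GFP. But extra copies of a scarce tRNA can boost even an optimized reporter that barely uses the matching codon. Suppose the enzyme quadruples while GFP doubles. You would report only a doubling.

So divide each band by its lane's total protein, then divide that value by its counterpart without added tRNA. Do this for the enzyme and, separately, for GFP. You now have two response curves, and GFP qualifies as a normalizer only if its curve is flat. Total protein cannot correct for DNA delivery, so average independent transfections.

Next, repeat the titration without the enzyme plasmid, which might itself influence GFP, and try an unrelated tRNA to test specificity. Measure both transcripts against an endogenous reference to see whether protein per message has changed.

Will hamster cells show this effect? It is established for tRNA-Thr(UGU) and GFP in human HEK293 cells, and not every scarce tRNA produces it. A codon table cannot answer the question, so this team needs its own GFP curve.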